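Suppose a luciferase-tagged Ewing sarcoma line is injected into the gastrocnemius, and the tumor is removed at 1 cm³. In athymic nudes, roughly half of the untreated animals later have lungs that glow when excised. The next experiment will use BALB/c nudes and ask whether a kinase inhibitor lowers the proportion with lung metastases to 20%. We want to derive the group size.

Most people would trim the old fraction to perhaps 40% and calculate from there. But a lung glows only if it contains tumor, with probability p, and that tumor is detected, with probability s. The luminescent fraction is therefore f = ps.

Light output depends on lesion size, so s can collapse in a host where deposits grow slowly. In BALB/c nudes, p may stay near one half while s approaches zero. Both arms then look negative, however large they are.

We must therefore measure p by histology. The difference between incidences a and b has variance [a(1−a) + b(1−b)]/n, or 2m(1−m)/n under the null, where m is their mean. Requiring 80% power at two-sided 5% significance gives

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

For 50% against 20%, that is 39 evaluable mice per arm.

Evidence for the collapse is narrow and varies between laboratories, so test it in about ten untreated mice. Image every lung, read evenly spaced H&E sections, and recut negatives. The histology-positive share estimates p, and the share of those that glowed estimates s.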